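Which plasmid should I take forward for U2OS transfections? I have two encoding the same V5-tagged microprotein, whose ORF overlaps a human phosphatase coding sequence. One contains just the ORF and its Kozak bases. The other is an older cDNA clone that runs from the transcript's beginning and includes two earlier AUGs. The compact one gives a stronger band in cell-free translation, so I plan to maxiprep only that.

Keep both, because extracts can rank them backward. Native upstream sequence can hurt in cell-free translation, help modestly with mRNA transfection, and help clearly with plasmids, despite its extra AUGs. Without it, ribosomes in cells may slide past your start and leave no detectable product.

Make a third construct by mutating the older clone's two upstream AUGs, which may improve yield further. Match the 3′ ends, transfect all three into U2OS, and compare protein alongside mRNA before choosing. This behavior is thinly documented, so your compact clone could still prove adequate.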